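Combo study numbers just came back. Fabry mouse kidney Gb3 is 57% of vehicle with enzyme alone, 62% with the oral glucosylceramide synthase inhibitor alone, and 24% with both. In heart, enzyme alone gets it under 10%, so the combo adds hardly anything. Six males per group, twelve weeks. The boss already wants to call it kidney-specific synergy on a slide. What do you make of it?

The combination looks clearly better in kidney, but I wouldn't call it synergy yet. If the drugs act independently on one pool, you'd expect 0.57 times 0.62, or about 35% of vehicle. Your 24% is lower, but with six mice per group and uncertainty in all four means, that gap could be noise. If they act on separate pools, the reductions add, predicting 19% without any synergy.

Separate pools are plausible here. In male Fabry mouse kidney, enzyme lowers non-hydroxylated Gb3 but barely touches species with one or two extra ceramide hydroxyls, whether through poor hydrolysis or poor access to the cells holding them. The inhibitor may lower those by cutting synthesis, though that needs checking.

The heart can't support "kidney-specific" either. It lacks that hydroxylated pool, and enzyme alone already removes over 90% there, leaving almost no room to see an extra effect.

In your existing data, sum non-, mono- and di-hydroxylated Gb3 separately for each mouse, and report each alongside the total. If the hydroxylated classes stay near vehicle after twelve weeks of enzyme but fall with the inhibitor, that supports complementary action.

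I'd then run a two-way ANOVA on the log-transformed kidney values from individual mice, for each class and the total. For the total, the interaction term tests departure from that 35% prediction. Your observed-to-expected ratio is about 0.68, but even if its confidence interval excludes 1, separate pools could explain it, so look for an interaction within classes. Also compare the combination directly with each single treatment, since that is what matters therapeutically.

Include age-matched wild-type males if you have tissue, because normal male kidney contains appreciable Gb3, and the inhibitor can lower that pool too. Immunostaining frozen sections could show which cells respond. A proper synergy claim would need several doses of each drug, alone and combined, including an enzyme dose low enough to leave the heart partly uncleared.

For the slide, I'd write "Combination lowers kidney Gb3 by 76%, versus 43% with enzyme alone; enzyme alone clears over 90% in heart." Show every mouse, with the three classes beside the kidney total. That gives your boss a strong result that will survive questions.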